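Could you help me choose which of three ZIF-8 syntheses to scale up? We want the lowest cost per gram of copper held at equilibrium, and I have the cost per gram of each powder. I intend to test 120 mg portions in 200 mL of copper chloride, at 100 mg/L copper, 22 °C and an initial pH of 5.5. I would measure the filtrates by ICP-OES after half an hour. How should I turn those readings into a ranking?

Establish what each powder retains before bringing in price. ZIF-8 is unstable in copper solution, and its uptake can peak and then decline. Your proposed reading can exceed equilibrium uptake by some 20–30%, enough to reorder close candidates if they behave differently. Laboratories report mixed results, so examine all three.

1. Run each powder in triplicate, with a flask of solution alone as the blank.
2. Take pH readings and promptly filtered samples near 10, 20, 30, 75 and 120 minutes, then at 24 hours. Keep the withdrawals small.
3. Look for copper increasing beyond replicate scatter. Where it does, refilter a late sample more finely, and count a persisting increase as release.
4. Find each powder's steady concentration, extending the run if necessary. This matters most, and the powders may need different times.
5. Calculate q in mg/g as (100 − steady concentration in mg/L) × 0.200/0.120.
6. Divide cost per gram of powder by q/1000 to get cost per gram of copper retained.

Leave temporary peaks out of the ranking, and scale up the synthesis that is cheapest at its plateau.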